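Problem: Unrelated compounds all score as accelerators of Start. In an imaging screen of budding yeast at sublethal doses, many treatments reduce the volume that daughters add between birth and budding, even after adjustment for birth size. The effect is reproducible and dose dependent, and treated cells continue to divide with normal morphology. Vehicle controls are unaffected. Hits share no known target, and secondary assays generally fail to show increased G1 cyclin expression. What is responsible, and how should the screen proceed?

The likeliest cause is slowed growth. At a given birth size, G1 duration is nearly independent of growth rate, so slower growing daughters add less volume without reaching Start sooner. Scoring volume can also hide real delays.

Extract G1 duration and volume growth rate from the existing movies, and rescore compounds in minutes. Bin daughters by birth size, subtract the vehicle median duration from the treated median in each bin, and average the differences. True accelerators should shorten G1 as well as reduce added volume, whereas growth inhibitors leave it unchanged or longer.

This may not hold outside doubling times of roughly 85 to 125 minutes, and drugs may act differently from nutrients. Check that curves of G1 duration against birth size coincide on poorer carbon sources spanning your growth rates. Include low cycloheximide doses as a growth inhibitor control, though they can also delay Start. Retest survivors at doses that barely affect growth, with a whi5 deletion as a positive control. Confirm earlier Whi5 nuclear exit before pursuing targets.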